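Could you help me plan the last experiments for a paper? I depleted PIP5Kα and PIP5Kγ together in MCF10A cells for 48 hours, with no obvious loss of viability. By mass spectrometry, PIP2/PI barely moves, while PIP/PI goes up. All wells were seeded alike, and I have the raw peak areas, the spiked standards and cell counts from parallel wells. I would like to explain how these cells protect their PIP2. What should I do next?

First find out whether they do protect it. Depleting both kinases can reduce PI without killing cells, and your readout follows this relationship:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

A 20% PI decrease would conceal a 20% PIP2 decrease and lift PIP/PI by 25% with no extra PIP. Your standards cannot prevent this, because they correct only for recovery. Evidence for the PI decrease is limited and its cause is unknown, so test your own cells.

1. Divide each PI peak by its internal standard alone. Compare depleted and control wells within each experiment, using your counts to separate fewer cells from less PI per cell. Keep the more precise PI ratios only if the confidence interval rules out a shift that would alter your claim.

2. If PI shifts or remains uncertain, report each lipid against its standard and cell count.

3. Calculate the coefficient of variation (CV) of those values in controls. For 80% power to detect a fractional change d, you need about 16 × (CV/d)² replicates per group. A CV of 0.25 and a change of 0.20 would require about 25. Protein or other phospholipids may do no better. If your data cannot resolve the change, write that it is undetermined.

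4. Move to a pan-PIP5K inhibitor dose series lasting about 30 minutes. Titrate in cells, where you may need micromolar doses, a thousand or more times those for purified enzyme. Check PI again at every dose, especially near the solubility limit. Confirm with a second compound, remembering that related compounds can share off-target effects.

5. Pursue compensation only once PIP2 abundance is shown to be maintained. Then blot the PIP5K isoforms, since depleting one can raise another.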